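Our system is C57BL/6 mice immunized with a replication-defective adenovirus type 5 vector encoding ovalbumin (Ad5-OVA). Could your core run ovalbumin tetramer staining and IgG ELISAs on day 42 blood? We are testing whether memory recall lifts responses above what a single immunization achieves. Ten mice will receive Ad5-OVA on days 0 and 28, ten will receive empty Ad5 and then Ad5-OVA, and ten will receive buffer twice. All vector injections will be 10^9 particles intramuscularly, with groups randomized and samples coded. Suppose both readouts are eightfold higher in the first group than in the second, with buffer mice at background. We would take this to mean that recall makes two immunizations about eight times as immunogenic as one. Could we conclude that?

Let's see what each group has experienced by day 42. Both vector groups get Ad5-OVA on day 28, so they're sampled fourteen days after the same dose, and their total vector exposure matches. Randomization and coding cover allocation and reading bias, and the buffer mice establish background. With ten per group, I'd expect an eightfold difference to be real.

But the second group has to stand for a single immunization, so does that first injection leave it unaffected? Empty Ad5 has no ovalbumin, but it has the same capsid. I'd expect 10^9 particles to induce neutralizing antibodies and Ad5-specific T cells by day 28. The vector has to enter cells to make ovalbumin, so that immunity could sharply reduce the antigen these mice ever see. Their response could be well below what one dose achieves in a naive mouse. That's the usual finding, though results differ between labs, and antibodies sometimes rise instead.

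Does that cancel out, given that the first group also has anti-Ad5 immunity? Only for the second injection. The first group got its initial ovalbumin dose unhindered, and the second never gets an unhindered dose. Suppose one ordinary immunization gives a lasting response of 80 units, and prior empty vector cuts that to 10. You'd see your eightfold difference even if the boost did nothing at all. Responses to Ad5 can persist for many weeks, so that's a realistic alternative, and it could affect both readouts.

Then we need single doses in mice that haven't met Ad5. Ad5-OVA on day 0 followed by buffer would show whether the boost adds anything to what priming leaves behind. Buffer followed by Ad5-OVA on day 28 would give an unhindered primary response at the same interval as the boost.

The staining and ELISAs suit the question, but these three groups couldn't support your conclusion. I'd add those two single-dose groups before you start.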